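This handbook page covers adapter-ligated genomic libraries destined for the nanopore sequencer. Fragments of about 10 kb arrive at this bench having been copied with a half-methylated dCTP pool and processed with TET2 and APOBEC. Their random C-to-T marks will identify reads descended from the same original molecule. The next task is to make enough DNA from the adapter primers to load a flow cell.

Long, enzymatically converted DNA can resist PCR with ordinary dNTPs yet amplify efficiently when 5-methyl-dCTP is supplied again.

1. Pick a long-range enzyme that handles uracil and 5-methyl-dCTP, because it will meet both. Confirm that the adapters still match their primers after conversion.
2. **Use 5-methyl-dCTP and dCTP at 100 µM apiece**, with the other nucleotides at 200 µM apiece. This is the step that can rescue yield, and the marks persist because both forms pair with G.
3. Pilot an otherwise identical reaction with standard dNTPs. Evidence from a single targeted region may not carry over to whole-genome libraries.
4. Extend at 65–68 °C for 10–15 minutes so that long inserts finish. Strengthen denaturation if necessary, since methylation stabilizes duplexes.
5. Compare full-length yields across cycles 15–30, and adopt the lowest sufficient number to limit chimeras. If yields disappoint, titrate the methylated fraction first, as its optimum is unknown.
6. Test basecalling on a small portion before committing the library, because the product's artificial methylation may disturb it.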